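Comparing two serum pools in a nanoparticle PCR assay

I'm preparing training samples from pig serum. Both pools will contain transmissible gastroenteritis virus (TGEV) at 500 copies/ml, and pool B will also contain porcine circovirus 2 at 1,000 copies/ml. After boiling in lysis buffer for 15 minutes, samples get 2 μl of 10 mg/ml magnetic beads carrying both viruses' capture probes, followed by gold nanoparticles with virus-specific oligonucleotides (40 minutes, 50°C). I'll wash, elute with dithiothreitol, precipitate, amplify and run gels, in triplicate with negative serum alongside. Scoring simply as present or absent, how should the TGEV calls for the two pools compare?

The calls should be the same, with TGEV expected to be present in both pools. Pool B should also give the circovirus band, and the negative serum should give neither.

You might wonder whether sharing a bead between two capture probes leaves too little accessible TGEV probe to catch a low level of virus. For that to matter, probe would have to be close to limiting. Your 2 μl contains 20 μg of beads, which at ordinary loadings carry very roughly 10^11 to 10^13 probe molecules. Even a full millilitre of pool B holds only 1,500 viral genomes. Halving the TGEV probe, or losing considerably more to crowding, still leaves an enormous excess. Both pools also receive the same beads, so any slowing of capture applies equally to each.

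The only difference between the pools is the circovirus DNA. It binds its own probes and occupies a negligible fraction of the bead surface, so it cannot crowd out TGEV. At only twice the TGEV copy number, it is also unlikely to produce enough tag to suppress the TGEV product during PCR. Each captured target brings along a gold particle carrying many amplifiable oligonucleotides, which is what makes a few hundred copies detectable.

Band brightness may vary somewhat between replicates, but that won't affect present-or-absent scoring. Expect three TGEV-positive replicates from each pool.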